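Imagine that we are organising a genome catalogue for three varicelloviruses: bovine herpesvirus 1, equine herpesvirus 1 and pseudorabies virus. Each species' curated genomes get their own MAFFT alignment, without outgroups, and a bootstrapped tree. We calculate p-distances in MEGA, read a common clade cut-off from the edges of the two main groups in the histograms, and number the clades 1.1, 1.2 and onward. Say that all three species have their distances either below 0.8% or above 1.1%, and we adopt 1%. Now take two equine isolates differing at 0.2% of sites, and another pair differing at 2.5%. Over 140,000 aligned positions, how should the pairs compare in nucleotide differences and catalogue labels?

We multiply each p-distance by the aligned length, so 0.2% of 140,000 positions gives 280 differences and 2.5% gives 3,500. Could choosing the cut-off by eye affect the labels? It could if any distances lay near it, but all three species have an empty interval from 0.8% to 1.1%. Any threshold within that gap sorts every pair identically, so formal optimisation would gain us nothing, and both equine pairs lie well outside it. We therefore expect the close pair, with about 280 differences, to share a label such as 1.1, and the distant pair, with about 3,500 (12.5 times as many), to receive different labels, such as 1.1 and 1.2.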